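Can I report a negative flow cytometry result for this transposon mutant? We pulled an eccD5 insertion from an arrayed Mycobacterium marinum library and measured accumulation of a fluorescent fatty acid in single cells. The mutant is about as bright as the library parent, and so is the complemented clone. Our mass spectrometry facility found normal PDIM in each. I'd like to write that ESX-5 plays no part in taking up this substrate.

Not yet. A transposon library filters for survivors just as targeted deletion does. Insertions in ESX-5 core genes are normally lethal but tolerated in permeable cells, so your probe could be entering through an unrelated leak that hides an uptake defect. Mass spectrometry cannot exclude this, however precise it is, because PDIM-positive cells can leak too. Nobody knows how often.

Put discs containing 200 µg ampicillin plus 25 µg clavulanic acid on soft-agar lawns of the library parent, insertion mutant and complemented clone. Use at least triplicates, ideally alongside a known leaky strain, and compare the cleared areas against replicate variation.

Watch the complemented clone especially. If it remains hypersensitive like the mutant, even though it secretes PE_PGRS proteins again, the background is probably defective. Your equal fluorescence then says little about uptake across an intact envelope. If both resemble the parent, verify that the insertion actually inactivates eccD5. Sensitivity confined to the mutant would, unexpectedly, point to the gene. Follow up marginal differences with an ethidium bromide uptake assay.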